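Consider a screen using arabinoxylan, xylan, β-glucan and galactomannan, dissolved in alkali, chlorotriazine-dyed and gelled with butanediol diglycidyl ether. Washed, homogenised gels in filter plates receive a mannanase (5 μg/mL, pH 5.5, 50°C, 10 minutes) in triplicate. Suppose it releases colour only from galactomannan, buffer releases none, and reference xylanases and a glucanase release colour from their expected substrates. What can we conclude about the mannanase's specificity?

The dye and diepoxide both modify sugar hydroxyls, so they could obstruct binding or keep an enzyme out of the gel. To create this pattern falsely, though, they would have to hide substantial activity on three substrates while sparing it on galactomannan. Your reference enzymes show that those three gels remain accessible and cleavable. Modification could shift rates or conceal a weak side activity, but is unlikely to produce the whole contrast.

Alkali also strips acetyl and feruloyl esters, which limits extrapolation to native cell walls but leaves the backbone linkages under test intact. Leaching caused by homogenisation or warm buffer is excluded by the colourless blanks.

You can conclude that the enzyme is selective for galactomannan among these four substrates, consistent with endo-β-1,4-mannanase activity, with no detectable activity on arabinoxylan, xylan or this β-glucan at 5 μg/mL, pH 5.5 and 50°C over 10 minutes. That is a sound screening result. It does not address untested polymers such as glucomannan, trace activities that need longer incubation, or exo-activities that release little dyed material.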